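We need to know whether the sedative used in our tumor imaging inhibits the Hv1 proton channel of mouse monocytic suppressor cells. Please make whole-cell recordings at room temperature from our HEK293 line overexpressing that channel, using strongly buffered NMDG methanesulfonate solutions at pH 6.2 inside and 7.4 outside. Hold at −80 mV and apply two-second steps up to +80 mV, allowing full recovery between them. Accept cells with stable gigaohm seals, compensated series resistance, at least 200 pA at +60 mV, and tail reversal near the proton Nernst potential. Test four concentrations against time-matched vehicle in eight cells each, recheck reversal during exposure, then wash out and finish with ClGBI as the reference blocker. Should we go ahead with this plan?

My main concern is that Hv1 exports the very protons that carry its current. In an overexpressing cell, a two-second step can drain protonated buffer faster than the pipette replaces it, raising internal pH and shrinking the current in a way that resembles block. Much larger currents or closely spaced pulses would make this serious. Here, strong buffering limits the drain, full recovery prevents it from accumulating, and time-matched vehicle cells experience the same load. Substantial depletion would also pull tail reversal away from the expected value of about −70 mV, so the acceptance criteria should catch the worst cells.

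The sedative could produce a similar illusion. If it is a weak base, its neutral form could enter and take up protons in the acidic interior, reducing the driving force and shifting activation positive. The bath would supply it almost without limit, and washout would reverse the effect just as it would true block. However, reversal is rechecked during exposure, which is the measurement that separates these explanations. I would not trust it to exclude a very small local pH change, but it should expose one large enough to mimic convincing inhibition.

Too little signal seems unlikely to matter with a 200 pA minimum and stable gigaohm seals. NMDG and methanesulfonate leave little to carry competing currents, and ClGBI provides a final check on channel identity. Rundown is covered by vehicle and washout, while four concentrations with eight cells each should reveal a substantial effect.

Yes, I would go ahead as written. A concentration-dependent loss of current beyond vehicle, with reversal unchanged, would support inhibition of mouse Hv1, particularly if it washes out. A flat response in cells that ClGBI blocks would argue against inhibition over the tested range at room temperature.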